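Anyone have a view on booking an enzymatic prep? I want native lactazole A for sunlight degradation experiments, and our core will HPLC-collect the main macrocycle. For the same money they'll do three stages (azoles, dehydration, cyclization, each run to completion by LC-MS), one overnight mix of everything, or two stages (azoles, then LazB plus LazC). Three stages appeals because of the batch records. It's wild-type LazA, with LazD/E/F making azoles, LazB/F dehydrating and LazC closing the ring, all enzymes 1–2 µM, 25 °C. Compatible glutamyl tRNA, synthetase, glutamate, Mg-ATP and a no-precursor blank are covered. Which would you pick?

Three stages would give the tidiest records, provided that azole formation and dehydration are each a single job that can be finished before the next begins. Are they? LazA carries several cysteines and serines, each in a different setting, and every modification changes the substrate that the enzymes see at neighbouring positions.

Serine matters particularly, because it can become either an oxazole or a dehydroalanine, and lactazole A needs both. One site may be dehydrated efficiently only before an adjacent azole forms, while another may cyclise only after a nearby dehydration. If the native route alternates between enzymes, exhausting the azole reaction first could strand a residue in the wrong state.

Would LC-MS at each stage protect against that? It would show that the mass had stopped changing, which need not mean that the correct intermediate had formed. Nor must LazC reject an imperfect precursor. If the two dehydroalanines and the surroundings it needs are present, it might close an underdehydrated analogue. The core would collect that as the main macrocycle, and a missing double bond could well alter its behaviour in sunlight.

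The two-stage option carries the same risk, since it also finishes the azoles before LazB arrives. Only the complete mixture lets each enzyme act whenever its preferred intermediate appears, as it can in the producing cell.

What might mixing cost? The enzymes share a working temperature and are at comparable concentrations, the glutamylation supplies are covered, and LazF is present for both its roles. Premature ring closure is conceivable, but wild-type LazA with its own enzymes is the case in which the natural order is most likely to hold. The blank will identify peaks contributed by reagents. What you chiefly lose is documentation of intermediates, which is worth little if producing it diverts the pathway.

I would book the single overnight mix of everything.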